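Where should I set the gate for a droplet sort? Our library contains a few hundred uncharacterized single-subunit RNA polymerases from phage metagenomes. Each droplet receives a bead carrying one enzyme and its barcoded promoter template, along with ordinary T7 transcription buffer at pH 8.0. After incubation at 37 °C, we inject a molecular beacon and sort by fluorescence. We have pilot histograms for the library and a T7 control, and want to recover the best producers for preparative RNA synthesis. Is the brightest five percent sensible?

Add a sort at pH 6.5 before choosing any gate. Brightness in your present emulsion reflects how well an enzyme works at 8.0. A polymerase with a narrow optimum around 6.5 might deliver only a half to a sixth of its potential in T7 buffer, and it would go to waste with the poor ones. Moving to 7.0 may recover little of that loss.

Split the beads between emulsions buffered with 40 mM MES at 6.5 and 40 mM HEPES at 7.5. Check each complete aqueous phase, with NTPs and magnesium, at incubation temperature. Deliver the beacon in a stop solution buffered strongly enough to bring both emulsions to the same neutral pH, since acidity can alter its fluorescence. Verify this with droplets containing a known amount of RNA.

Set a shared gate relative to T7's better condition, and keep barcodes enriched in either sort. Titrate borderline enzymes in tubes from pH 6 to 9 by half units, then check finalists for RNA mass and integrity.

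Nobody yet knows how widespread the acidic preference is. Comparing your two sorts will indicate its frequency in your library.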